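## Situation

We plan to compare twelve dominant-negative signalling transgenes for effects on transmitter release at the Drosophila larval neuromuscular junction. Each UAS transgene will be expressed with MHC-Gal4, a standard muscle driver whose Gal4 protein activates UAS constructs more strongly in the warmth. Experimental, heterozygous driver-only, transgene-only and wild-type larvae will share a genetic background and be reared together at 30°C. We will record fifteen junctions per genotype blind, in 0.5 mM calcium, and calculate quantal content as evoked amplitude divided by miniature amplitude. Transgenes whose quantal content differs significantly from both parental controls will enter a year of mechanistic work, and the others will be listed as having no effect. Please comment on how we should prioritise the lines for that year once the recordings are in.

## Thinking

Suppose a line differs from both parents, and ask what else could have done that. Background, rearing conditions and observer bias are covered by your design, and the transgene-only larvae cover insertion effects. Nonlinear summation is limited in 0.5 mM calcium, so I would not expect it to reorder the lines much.

The ratio is more troublesome. I know this junction compensates for smaller miniatures by releasing more vesicles. Any transgene that reduces muscle sensitivity could therefore raise quantal content, and you might spend a year on a protein that merely provokes normal compensation. Both parental comparisons would pass it.

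That makes me wonder whether the driver itself provokes anything. Abundant Gal4 is not always harmless, and at 30°C it might disturb the muscle enough to shrink miniatures. This is only a risk, but follow it through. Driver-only larvae would have raised quantal content. A transgene that blocked the compensating signal would bring that back to the transgene-only value, fail your rule, and be listed as having no effect. It could be the most interesting line you have.

Can the design separate these cases? It can, because you have wild type and both amplitudes. Ordinary compensation gives small miniatures with preserved evoked responses. Blocked compensation gives small miniatures with small evoked responses. A change in baseline release alters evoked responses while miniatures stay put. Relief of a driver defect restores the miniatures too.

So I would compare driver-only with wild type before classifying anything, then rank lines by how far their quantal content departs from what their miniature size predicts under normal compensation. Give the year to large departures, including apparent failures to compensate that your rule would discard. Put lines with small miniatures and preserved evoked responses lower, and call the remainder undetected under these conditions. Before committing, repeat the leaders beside the driver expressing an inert protein, since expression burden could mimic a specific effect.

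I am confident that this ranking is safer than significance alone, though I cannot tell whether your driver will prove abnormal.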